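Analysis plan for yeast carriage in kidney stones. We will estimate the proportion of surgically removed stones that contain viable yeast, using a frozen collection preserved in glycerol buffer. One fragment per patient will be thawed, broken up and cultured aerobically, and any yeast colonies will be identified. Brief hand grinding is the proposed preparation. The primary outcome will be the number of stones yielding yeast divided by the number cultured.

Briefly ground, thawed stones give no growth in about a quarter of cases that bead beating finds positive, and the losses include yeast. Counts barely high enough to detect are the likely reason for some misses. For heavily colonized stones that are missed, organisms might stay locked in the ground material, or the fragments might differ, for instance in mass. Since the quarter covers all organisms, it cannot serve as a yeast correction factor. We will therefore estimate carriage from fragments beaten once for 15 seconds with metal beads in 1 mL of sterile buffer, alongside blanks.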